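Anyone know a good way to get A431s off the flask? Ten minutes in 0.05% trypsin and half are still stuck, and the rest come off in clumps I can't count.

Switch to 0.25% trypsin with EDTA and give them an EDTA soak first. A431s have strong calcium-dependent junctions, so this helps with both the sticking and the clumps. For a T75:

1. Rinse twice with PBS without calcium or magnesium, since leftover serum inhibits trypsin.
2. Add 5 mL of 0.5 mM EDTA in PBS for 5 to 10 minutes at 37°C, then remove it, saving it if cells are already lifting.
3. Add 2 to 3 mL of warm trypsin and incubate for 5 to 10 minutes. Wait until the cells have rounded before tapping, because knocking them early brings them off in sheets.
4. Pipette up and down about ten times while they're still in trypsin, then add 8 mL of medium with serum.
5. Spin at 200 × g for 5 minutes and resuspend in 1 mL with a P1000 before diluting. A 40 µm strainer will catch any remaining clumps.

If they still cling, try a fresh trypsin aliquot, as repeatedly warmed bottles lose activity, and treat the stragglers again after collecting the loose cells. TrypLE for 15 to 20 minutes is a gentler option if viability suffers. Next time, split at 70 to 80% confluence, since overgrown A431s are much harder to separate.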